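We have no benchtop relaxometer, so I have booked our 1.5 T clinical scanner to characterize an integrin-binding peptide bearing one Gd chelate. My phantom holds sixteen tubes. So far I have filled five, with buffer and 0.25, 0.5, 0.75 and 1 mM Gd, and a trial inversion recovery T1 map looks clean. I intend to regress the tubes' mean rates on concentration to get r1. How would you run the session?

Fill the spare positions so that concentrations span 0.02 to 2 mM, and compute r1 tube by tube as [1/T1 − 1/T1(buffer)]/c. Include duplicate blanks and dilute tubes.

Whatever instrument reads T1, peptide chelates may associate at higher concentrations, tumbling more slowly and perhaps doubling their relaxivity. Regression over your present tubes could conceal this and overstate the dilute value. Few probes have been examined this way, so plot your values against log concentration. If they are constant, regress as planned. If they increase, give each with its concentration and take any dilute plateau as the unassociated value.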